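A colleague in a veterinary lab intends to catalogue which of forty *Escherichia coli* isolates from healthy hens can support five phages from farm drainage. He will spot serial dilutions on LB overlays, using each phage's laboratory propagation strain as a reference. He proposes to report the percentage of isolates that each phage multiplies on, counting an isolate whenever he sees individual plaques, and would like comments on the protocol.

The plating is sound, but I would add a step for pairs that give an opaque zone and no plaques. With several phages on clinical *Klebsiella pneumoniae*, some such isolates raise the titre in broth, so counting plaques alone underestimates host range. Most show no rise, so counting every zone is also wrong. Whether this carries over to poultry *E. coli* is not established, and he can check at the cost of a day's culture and titration per pair.

He should take each zone-only isolate to exponential phase in LB, infect at 0.1 phage per cell, and measure the starting titre. In parallel he should prepare phage in cell-free LB, phage with its propagation strain, and uninfected isolate. The *Klebsiella* conditions, 24 hours at 37 °C and 110 rpm, are a sensible starting point. He then removes the cells and titrates on the propagation strain.

The controls come first when reading the results. If the propagation strain has not amplified the phage, the run needs repeating. If the uninfected isolate yields plaques, he must identify the progeny before scoring. Otherwise, I would accept an increase that recurs in independent cultures and exceeds both titration error and any cell-free change, even if it is less than tenfold.

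Such an increase could come from the bulk stock, an enriched variant or a released prophage. If he needs to know whether the phage changed, he can spot recovered and original phage on the isolate at matched titres. Abundant plaques from the recovered phage alone indicate adaptation, while no plaques from either leaves the cause open. Claims about suppressing growth would need killing curves.

I would approve the protocol with this addition. He should report plaquing hosts and "amplifies in broth" hosts as separate percentages, and exclude the remaining zone-only pairs as showing no detectable amplification under these conditions.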